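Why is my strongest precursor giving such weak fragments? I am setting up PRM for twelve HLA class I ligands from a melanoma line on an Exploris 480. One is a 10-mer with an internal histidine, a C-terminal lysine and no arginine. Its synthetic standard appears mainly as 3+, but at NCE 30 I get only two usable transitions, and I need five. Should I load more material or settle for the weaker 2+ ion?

**Best answer:** Keep the 3+ and try NCE 16 first.

Count Arg, Lys and His, ignoring the N-terminal amine. You have two such residues and three protons. The spare proton probably promotes backbone cleavage at very little energy, despite that terminal lysine. The optimum can be about half the default, and ten units below that of your 2+. Evidence for that exact gap is thin, so measure both.

Don't stop at 22 because you need five transitions. Several specific fragments can already be abundant in the mid-teens, and more energy can destroy the long ones. Leftover precursor is fine.

Infuse the standard and sweep NCE from 4 to 42 in steps of 2, with five scans per setting in random order. Keep fragments of at least three residues, excluding precursor-derived ions. Average the scans, rank the fragments at each energy, and choose the energy where the fifth strongest has the highest absolute intensity. Check that it falls on both sides, then confirm the dominant charge by LC-MS and record a new reference spectrum.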